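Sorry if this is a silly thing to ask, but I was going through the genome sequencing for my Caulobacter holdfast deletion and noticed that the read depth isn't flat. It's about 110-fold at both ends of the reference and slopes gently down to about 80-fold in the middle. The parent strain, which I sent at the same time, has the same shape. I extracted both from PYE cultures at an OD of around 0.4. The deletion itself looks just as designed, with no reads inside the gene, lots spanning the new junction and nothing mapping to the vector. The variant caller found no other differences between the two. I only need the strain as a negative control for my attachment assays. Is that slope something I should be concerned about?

No, that slope is just what you'd expect from growing cells, and your strain sounds ready to use. Caulobacter replicates its circular chromosome in both directions from a single origin, and the standard NA1000 and CB15 references start at about that point. Both ends of your plot are therefore next to the origin, and the middle is the terminus.

At an OD of 0.4 in PYE, many cells are partway through replication, so they carry two copies of the DNA near the origin but only one near the terminus. Caulobacter initiates just once per cell cycle, so the ratio should fall between one and two, and yours is about 1.4. The matching shape in the parent shows that it has nothing to do with your deletion. A duplication or loss would give an abrupt step in coverage.

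No reads in the gene, plenty across the junction, no vector and no other called variants add up to a well-verified deletion, and 80-fold is ample depth. There's no need to resequence. Freeze a stock from the clone you sequenced, if you haven't already, and go ahead.

For the attachment assays, match the mutant and parent for growth phase and starting OD. If you're using crystal violet, include wells with PYE alone, since the mutant should read close to that blank.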